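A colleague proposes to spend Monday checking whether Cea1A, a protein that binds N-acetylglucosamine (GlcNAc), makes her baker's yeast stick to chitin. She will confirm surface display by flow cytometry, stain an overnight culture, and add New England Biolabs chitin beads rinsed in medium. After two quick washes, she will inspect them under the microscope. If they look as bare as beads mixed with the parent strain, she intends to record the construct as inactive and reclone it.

Bare beads would not justify recloning. In an assay this short, baker's yeast with functional Cea1A do not adhere specifically to these beads unless the beads have been partially digested with chitinase. After that treatment, almost every displaying cell left after washing is attached, while non-displaying cells still stick poorly. Cea1A mainly recognizes the non-reducing ends of sugar chains, and the likely, though unproven, explanation is that digestion makes more ends available.

She should revise Monday's work as follows.

1. Keep one portion of beads untreated, and digest the others with mixed endo- and exochitinases from Trichoderma viride. There is no settled recipe, so begin with 0.1–1 mg/mL at pH 6 and 25 °C, taking beads out at 15, 60 and 240 minutes.
2. Wash the beads well to remove released sugars that could block the protein.
3. Suspend the stained Cea1A strain and its stained parent separately in SC-4 yeast medium containing 10 mM CaCl₂. Combine three parts cells with one part beads, covering every pairing of strain and bead preparation.
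4. Dilute 200 µL of each mixture with 1 mL of the same medium. Invert, leave for two minutes, invert again, and remove the supernatant after ten seconds of settling. Perform this wash a second time.
5. Tally free and attached cells in ten fields, then compare attached cells per bead. Cea1A makes cells cling to one another, so a clump alone is not evidence of bead binding.

If the parent also coats the beads, she should lower that background before interpreting anything. If no preparation binds, she should change the digestion and check display, calcium and binding to a defined GlcNAc ligand. If the Cea1A strain alone binds the digested beads, she should confirm that free GlcNAc competes, keep the construct, and use that bead preparation from then on.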